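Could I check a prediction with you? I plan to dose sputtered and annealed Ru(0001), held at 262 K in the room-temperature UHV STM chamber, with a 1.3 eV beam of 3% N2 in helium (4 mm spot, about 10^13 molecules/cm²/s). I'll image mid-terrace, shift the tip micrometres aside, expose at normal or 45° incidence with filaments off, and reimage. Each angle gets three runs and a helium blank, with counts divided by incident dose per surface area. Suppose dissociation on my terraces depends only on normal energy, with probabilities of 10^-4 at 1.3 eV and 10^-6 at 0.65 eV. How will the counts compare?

I start with the normal energy, which scales as cos²θ, so 45° turns 1.3 eV into 0.65 eV. Each dissociation leaves two atoms, giving roughly 700 atoms per hour in a 100 nm square at normal incidence and five at 45°, allowing for the projected flux.

Could molecules that bounce off the tip or walls inflate that smaller count? They would need to react with a probability approaching 10^-6, even if their flux matched the beam's. Thermalized N2 carries only hundredths of an electronvolt and sticks dissociatively at roughly 10^-12, mostly at steps. With filaments off, I can dismiss that. Nitrogen formed at steps also barely diffuses at 262 K, so it won't reach mid-terrace.

I also wonder about tip shadowing, since a shift of micrometres clears the apex but not necessarily the shank. That is an alignment check, and a blocked beam would be obvious from the absence of hundreds of expected atoms.

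With the imaged patch exposed to the beam, I expect about 100 times more nitrogen per incident dose at normal incidence, after subtracting the blank. Raw counts for equal times should differ about 140-fold, so I would survey more area at 45°.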